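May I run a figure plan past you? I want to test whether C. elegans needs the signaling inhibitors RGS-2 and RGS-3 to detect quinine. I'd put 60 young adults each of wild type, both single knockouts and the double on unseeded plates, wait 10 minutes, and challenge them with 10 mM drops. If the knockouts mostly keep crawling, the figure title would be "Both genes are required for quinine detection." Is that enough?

Expect weak avoidance, but it won't support that title. These single knockouts respond poorly to 10 mM at 10 minutes off food and then respond normally by 30. By then they are also more sensitive than wild type to 1 mM, so they clearly can detect quinine. The double knockout gets there later, at about 45 minutes for the dilute-dose hypersensitivity and about 60 for normal avoidance of 10 mM. Why it lags remains unsettled, but it means that moving everyone to 30 minutes would mislead you too.

Expand the figure to cover 1 and 10 mM at 10, 30, 45 and 60 minutes, with wild type at each point. Begin with well-fed animals and time them from transfer. Deliver the drop in front of a forward-moving worm, and count reversals that start within four seconds of contact. Use 40 or more new worms per condition over three days, and add buffer-only drops.

You will have eight times as many quinine conditions. Draw one time-course panel per dose, and title the figure for how avoidance changes with time off food.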